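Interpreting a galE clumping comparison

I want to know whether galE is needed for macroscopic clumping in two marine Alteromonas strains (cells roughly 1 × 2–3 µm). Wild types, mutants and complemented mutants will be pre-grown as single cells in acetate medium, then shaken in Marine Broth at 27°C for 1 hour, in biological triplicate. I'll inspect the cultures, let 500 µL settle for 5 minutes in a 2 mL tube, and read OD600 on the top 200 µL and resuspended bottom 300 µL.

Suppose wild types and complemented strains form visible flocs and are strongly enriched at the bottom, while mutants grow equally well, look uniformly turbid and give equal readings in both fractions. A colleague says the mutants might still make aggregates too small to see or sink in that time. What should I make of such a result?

Let's start with what a settling assay assumes. It suits things like flocculating yeast, where clumps are denser than the medium and sink much faster than single cells. Do our bacteria qualify? With an excess density of roughly 0.05–0.1 g/mL, a single cell sinks around 0.1 µm per second, or a few hundredths of a millimetre in five minutes. Our top fraction is a few millimetres deep, so clearing it takes clumps some tens of micrometres across. Watery marine flocs could be almost neutrally buoyant, but our wild types show that these ones sink well.

Now we can size up the colleague's point. Clusters of a few cells, or even a hundred, could stay suspended and look uniformly turbid, so the mutants may well make some. But we asked about macroscopic clumping. To overturn that answer, they would need to make large flocs that both escape the eye and fail to sink. Buoyancy could fool the settling measurement, but it would not hide the flocs from view.

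Could the mutants simply be too sparse or sick to clump? They grow equally well, all strains start as single cells, and complementation restores the flocs, tying the defect to galE.

So we can conclude that galE is needed for macroscopic clumping in both strains under these conditions, within one hour in Marine Broth. Microscopy would be needed only if we wanted to go further and claim that the mutants cannot stick together at all.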